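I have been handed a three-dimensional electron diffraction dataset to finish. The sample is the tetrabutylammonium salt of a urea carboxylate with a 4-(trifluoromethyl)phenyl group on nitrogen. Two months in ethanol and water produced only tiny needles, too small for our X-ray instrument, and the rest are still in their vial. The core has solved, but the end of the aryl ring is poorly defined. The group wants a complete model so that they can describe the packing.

My instinct is to blame dynamical scattering and insert a rotating CF₃. But those two months bother me. An aryl CF₃ para to NH in a basic salt can become COOH in aqueous ethanol, and restraints would impose the shape I expected on either group.

I need an answer independent of diffraction, so I will request high-resolution negative electrospray spectra of the mother liquor, washed needles and original solid. Conversion would put an ion 23.998 Da below the parent. The needles need their own spectrum because they may differ from the solution.

Meanwhile, I will refine without the terminal atoms and examine the difference potential map. Two peaks about 123° apart around a planar carbon would indicate carboxyl. Three about 106° apart, or a ring, would favour CF₃. I should not lean on small bond length differences with these data.

Precedent for this reaction is slim and its rate is unknown, so fluorine may well survive. If it has, I can model two orientations. Otherwise I will refine oxygens, recheck the charge balance and tell the group that they have a different compound.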